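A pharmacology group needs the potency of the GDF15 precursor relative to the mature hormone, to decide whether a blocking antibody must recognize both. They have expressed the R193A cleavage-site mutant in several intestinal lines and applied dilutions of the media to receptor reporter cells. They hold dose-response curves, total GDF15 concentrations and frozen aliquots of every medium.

A hasty potency estimate would credit the precursor with any activity from mature protein in the same medium. To see why, follow the protein out of the cell.

Suppose a host secretes T chains and cuts a fraction f. The medium then holds M = fT mature chains and P = (1 − f)T precursor chains, so f = M/(M + P). If f is one tenth, even an inert precursor could appear about a tenth as potent as the hormone.

The mutation makes f zero only if no route to cleavage remains, and that depends on the host's proteases. R193A resists processing in SW480 but still gives mature-sized protein in Caco-2. Hence f must be measured for every producer.

1. Locate other routes by scanning the entire precursor for arginine pairs with two residues between them. GDF15 has a candidate at 209–212, although its use is untested.
2. Estimate products at 0.11 kDa per residue, plus tags and glycans, and confirm that they retain your epitope. That second cut removes 16 residues, or about 1.8 kDa, so its product would resemble normal mature protein.
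3. Express empty vector, wild type and mutant in each producer and in SW480. A C-terminal tag distinguishes the construct from endogenous GDF15.
4. Blot reduced medium, reading P at 35–40 kDa and M at 12–15 kDa. Colorectal lysates show almost only precursor even for wild type, so they cannot supply f.
5. Compare mutant and wild-type f within each line. Matrix retention lowers P and can inflate the fraction.
6. Where M persists, test convertase and metalloproteinase inhibitors separately. Then identify the product's N-terminus, or test a double mutant and confirm its secretion.

Calculate precursor potency only from media in which mature protein stays negligible, including after incubation with the reporter cells. Otherwise, change the host or construct before choosing the antibody.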